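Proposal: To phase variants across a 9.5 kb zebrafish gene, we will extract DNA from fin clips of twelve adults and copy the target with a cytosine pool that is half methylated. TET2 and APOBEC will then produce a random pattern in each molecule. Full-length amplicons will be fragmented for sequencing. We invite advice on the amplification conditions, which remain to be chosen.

Review: Most readers will fear strand breakage during conversion, but your enzymatic route avoids the bisulfite damage that limits length. My concern is that an unbroken template is being treated as an amplifiable one. When a long sequence has had its base composition shifted, normal copying conditions may yield little or nothing, through a mechanism that is still unexplained.

Your converted gene fits that description. You could lose all twelve samples at the PCR, and wrongly decide that fin clips give DNA too poor for phasing.

At a human locus of similar size, the remedy is to include 5-methyl-dCTP in the post-conversion PCR, in addition to the patterning step. Whether zebrafish templates need it is untested, so please specify a paired pilot on one fish. Give both reactions a long-range enzyme that accepts uracil and the methylated nucleotide, with dATP, dGTP and dTTP at 200 µM each. One receives 200 µM dCTP, and the other 100 µM dCTP plus 100 µM 5-methyl-dCTP. A clearly stronger 9.5 kb band in the second would justify using that mix for every fish.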